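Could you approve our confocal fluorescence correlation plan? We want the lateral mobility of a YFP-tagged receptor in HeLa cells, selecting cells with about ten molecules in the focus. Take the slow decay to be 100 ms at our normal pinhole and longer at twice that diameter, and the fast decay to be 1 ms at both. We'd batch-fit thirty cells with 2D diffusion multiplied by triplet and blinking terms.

Overexpression can flatten correlation curves, but ten molecules give ample fluctuations. A subtler issue is that the focus reaches well beyond the membrane, and signals from next door are easily attributed to the structure of interest. Receptors on intracellular membranes can diffuse through in about 1 ms and masquerade as blinking, which would call for an additional 3D term.

For that explanation to hold, the fast decay must be a transit time, and so must lengthen in a larger volume. Yours is the same at both pinholes, while the slow decay confirms that the volume grows. That identifies the fast one as photophysics. Go ahead with your batch fit, and calculate mobility from the slow time.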